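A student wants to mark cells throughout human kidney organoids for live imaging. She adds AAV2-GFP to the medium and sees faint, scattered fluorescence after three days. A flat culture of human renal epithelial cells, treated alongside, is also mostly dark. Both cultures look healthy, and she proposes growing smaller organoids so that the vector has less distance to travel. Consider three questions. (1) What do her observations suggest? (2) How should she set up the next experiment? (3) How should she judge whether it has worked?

**Answer 1.** The flat culture is dark too, although its cells are directly exposed to the medium. Distance therefore cannot be the whole explanation, and smaller organoids are unlikely to solve the problem. The first thing to change is the capsid. In human renal monolayers, AAV6 can be expected to label the great majority of cells, AAV2 a small minority and AAV9 very few. AAV6 also tends to give much broader organoid fluorescence. Receptor differences might be responsible, but that is unproven.

**Answer 2.** She should test AAV6 against AAV2, with AAV9 as an optional extra, keeping the reporter cassette identical and including cultures without vector. To set the dose, she counts a spare monolayer well and dissociated sibling organoids, then starts at 100,000 vector genomes (vg) per cell:

Volume in mL = cell number × vg per cell ÷ titre in vg/mL.

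An organoid of 80,000 cells needs 0.008 mL, or 8 µL, of a stock at 1 × 10^12 vg/mL. This goes straight into the medium. Mature organoids stay whole and suspended, one per well in a low-adhesion 96-well plate.

**Answer 3.** After 72 hours she should image the cultures, dissociate them and measure the percentage of live single cells expressing GFP, setting the gate with the untreated cells. Because a glowing surface can conceal a dark core, she should reserve organoids for sections or confocal stacks. Staining these with LTL for proximal tubules and PODXL for podocytes shows which cell types are reached. These checks matter because the kidney evidence is limited, and monolayer percentages may not carry over to organoids.

Finally, she repeats with her real construct and keeps the lowest dose that covers enough cells without lowering viability or raising injury markers. Complex cargo, such as an editor split between two vectors, can perform far worse than GFP and needs functional measurements over several weeks. Another tissue or an animal experiment calls for a fresh screen.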